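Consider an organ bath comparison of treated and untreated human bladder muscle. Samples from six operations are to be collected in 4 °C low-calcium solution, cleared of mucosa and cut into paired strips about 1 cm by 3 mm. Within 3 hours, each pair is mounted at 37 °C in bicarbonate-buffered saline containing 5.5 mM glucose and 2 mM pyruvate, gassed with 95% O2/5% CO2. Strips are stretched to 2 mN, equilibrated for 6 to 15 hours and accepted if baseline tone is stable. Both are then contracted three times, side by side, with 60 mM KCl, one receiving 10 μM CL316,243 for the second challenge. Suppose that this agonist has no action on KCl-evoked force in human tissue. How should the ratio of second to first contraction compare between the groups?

The long and variable equilibration is what I would examine first. Over 6 to 15 hours at 37 °C, muscle can recover from surgery and cold storage, or begin to run down, so absolute force could differ considerably between operations. But the two strips in each pair come from the same tissue, spend the same time in the bath and are challenged side by side. Each is also normalised to its own first contraction. To separate the groups, bath time would have to alter the change between consecutive challenges more in the treated strip than in its partner, and I see no reason for that. Oxygen, glucose and pyruvate should support the tissue, and the first KCl response will reveal any strip that has a stable baseline only because it is dead.

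I also wonder whether the second contraction would differ from the first without any drug. It could, through continued recovery or mild fatigue, perhaps by roughly 10–20%. That would mislead me if I compared the treated ratio with exactly one, but the untreated partner goes through the same sequence and measures that drift directly.

CL316,243 is a β3 agonist that is much more effective at rodent than human receptors, and here it is assumed to have no action on the response. Its vehicle is unlikely to contribute either, since the usual salt is water-soluble and only a small volume is needed to reach 10 μM.

I therefore expect the ratio of second to first contraction to be essentially the same in treated and untreated strips. Both will probably be near one, with any drift shared, and the paired differences across the six operations should scatter around zero.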